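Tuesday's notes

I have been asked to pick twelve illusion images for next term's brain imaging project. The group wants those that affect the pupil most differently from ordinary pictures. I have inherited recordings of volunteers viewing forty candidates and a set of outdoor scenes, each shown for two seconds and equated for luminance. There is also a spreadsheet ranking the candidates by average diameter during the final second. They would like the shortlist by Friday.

My shortlist will only be as good as that ranking, and it ignores half of each trial. Presumably the first second was dropped as light reflex. But an illusion can pull the pupil down from around 400 ms, with recovery starting near one second. A strong candidate could have rebounded enough to look ordinary in this spreadsheet.

I'll return to the raw traces, subtract each baseline, average across both seconds, and rank by the within-person difference from the scenes. A dip and rebound can cancel, so I also need b from diameter = a + b × time, fitted at about 400-650 ms. Those timings aren't well established, and I'll check where the categories separate on our display before ranking individual images.

Could I just be selecting high-contrast pictures? I'll request a session pairing each finalist with a version that looks still, matched in luminance, colour, shapes, contrast and spatial frequency, with motion ratings afterwards. Until then, I can't tell the group that these responses reflect seeing motion.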